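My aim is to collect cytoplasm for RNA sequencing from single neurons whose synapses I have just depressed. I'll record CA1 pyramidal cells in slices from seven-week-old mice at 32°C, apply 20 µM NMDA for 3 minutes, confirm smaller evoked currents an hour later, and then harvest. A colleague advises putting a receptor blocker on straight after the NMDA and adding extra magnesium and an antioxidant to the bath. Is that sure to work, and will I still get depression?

With washout alone, some of these neurons can depolarize and never recover, as people using this dose have found in practice. Harvesting only the rest can give you the expression profile of resistant cells.

Yes, you will still get long-term depression. The blocker, APV, prevents it when present throughout induction, but not when added afterward. Expect currents roughly 30% smaller at an hour. And yes, the bath changes improve cell health in everyday use. What I can't promise is fewer lost cells, or depression of the same size, because the recipe has never been set against plain washout.

Take the advice. Keep 1.3 mM MgCl₂ and 1 mM sodium ascorbate in the artificial cerebrospinal fluid throughout, and go directly from NMDA into 100 µM APV for 5 minutes. Harvest control cells at the same time point after APV alone. Note every neuron that fails before harvest, in both groups, and report those counts with the sequencing. If losses persist, lower the NMDA dose and confirm depression again before you pay for libraries.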